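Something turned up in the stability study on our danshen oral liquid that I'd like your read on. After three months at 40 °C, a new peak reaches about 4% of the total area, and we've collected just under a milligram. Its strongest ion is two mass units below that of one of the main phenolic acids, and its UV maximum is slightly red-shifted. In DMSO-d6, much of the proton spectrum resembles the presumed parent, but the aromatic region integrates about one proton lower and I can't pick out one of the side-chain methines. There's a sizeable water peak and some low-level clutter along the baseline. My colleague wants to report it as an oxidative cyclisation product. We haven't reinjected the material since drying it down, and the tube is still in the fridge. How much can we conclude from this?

You can conclude that a degradant forms and is probably an oxidation product of that phenolic acid, but cyclisation isn't established. Assuming both ions are the same adduct type, the mass suggests loss of two hydrogens. That and the red shift could fit ring closure, a new side-chain double bond or, less likely in an aqueous product, a quinone.

The missing protons are the weak link. Losing one aromatic proton and one methine fits your colleague's idea, but in DMSO-d6 such signals in salvianolic-type acids can broaden into the baseline while the rest stay sharp, possibly through conformational exchange or trace metals. Your count is therefore only a lower bound. The methine could also be under the water, and integrals on a small, impure sample can easily be one proton out. The material may even have changed during drying.

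First, dilute a few microlitres from the tube and run LC-MS against the stressed sample and the parent. Do it soon, and keep the rest frozen and dark. If the original peak has gone or become a mixture, the spectrum can't support its structure, and you should re-isolate with minimal heat and prompt freeze-drying.

If it is intact, run the parent under matching NMR conditions, since the same signals disappearing there would undermine the argument. Add a few microlitres of D2O to the degradant tube, which can bring broadened C–H signals back, and recount, including any new broad singlets. Then acquire edited HSQC, COSY and HMBC, ideally with a cryoprobe. HSQC can reveal a methine under water, but can miss broad signals. If any remain missing, repeat HSQC and HMBC at about 55 °C, keeping the heating brief, or switch to methanol-d4 before deciding ring substitution. I'd accept cyclisation given accurate mass, a formerly protonated aromatic carbon that is now substituted, and HMBC correlations that require the new ring. New olefinic carbons without those correlations would favour simple dehydrogenation, while reversion with ascorbate would suggest a quinone.

For now, report it by relative retention time as an unidentified degradant, tentatively a dehydro derivative of the presumed parent. Give the 4% as area percent, since its UV response may differ.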